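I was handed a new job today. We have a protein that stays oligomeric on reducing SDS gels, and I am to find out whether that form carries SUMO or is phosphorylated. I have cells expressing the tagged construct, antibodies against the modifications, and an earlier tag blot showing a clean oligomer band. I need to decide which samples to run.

Ordinarily I would preserve that band and probe it, but anything surviving SDS might keep SUMO or phosphosites buried on the membrane, however well the tag stains. So I need to release the monomers and probe those.

I'll immunoprecipitate with NEM, reserve a normally prepared reference, and give equal portions increasingly long incubations in reducing 2× SDS loading buffer, guessing at 5–60 minutes at 95°C. I want the gentlest treatment where monomer replaces nearly all the oligomer. Masking is thinly documented, so my check is whether modification signal emerges there compared with the reference.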